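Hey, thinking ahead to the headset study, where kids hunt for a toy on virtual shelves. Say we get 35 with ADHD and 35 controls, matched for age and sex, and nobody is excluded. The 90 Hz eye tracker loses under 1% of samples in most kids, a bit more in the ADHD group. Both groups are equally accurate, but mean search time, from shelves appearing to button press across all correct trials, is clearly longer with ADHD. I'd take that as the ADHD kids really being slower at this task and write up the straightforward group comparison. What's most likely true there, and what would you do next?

A longer mean could arise because children with ADHD take longer on nearly every trial, or because they usually search at the same pace but occasionally take much longer. Equal accuracy makes a simple trade of speed for correctness less likely, matching deals with age and sex, and keeping everyone removes exclusion bias. The small tracking loss cannot explain a time measured by button press.

Occasional long trials remain a serious possibility. Response times in ADHD commonly have a heavier slow tail, and a child who drifts off for several seconds can still find the toy. That trial counts as correct and enters the mean. In a headset, the tracker also moves with the head, so a child can stare at the virtual ceiling while producing perfectly valid samples. Neither good accuracy nor good tracking shows that searching was continuous.

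The difference in mean is therefore probably real, but more likely than not, much of it comes from a minority of prolonged trials, with typical trials considerably closer between groups.

The next step is to keep the planned comparison and add each child's fast, median and slow response time quantiles, without trimming the long trials. Gaze on those trials can then show whether the extra time went into looking away, inspecting shelves or delaying the press after finding the toy. A gap throughout the distribution would support general slowing, whereas a gap concentrated in the tail should be written up as intermittent delays, and attributed to attention lapses only if gaze supports that.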